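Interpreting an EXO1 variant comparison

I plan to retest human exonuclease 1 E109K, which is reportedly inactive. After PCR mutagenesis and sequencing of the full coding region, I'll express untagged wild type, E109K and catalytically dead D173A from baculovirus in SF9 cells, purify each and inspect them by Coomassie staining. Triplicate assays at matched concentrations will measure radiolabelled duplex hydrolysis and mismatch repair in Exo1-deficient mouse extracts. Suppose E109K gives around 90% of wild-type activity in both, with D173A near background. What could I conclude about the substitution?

I first ask what produces these signals. Duplex hydrolysis reports any nuclease, while repair in the deficient extract requires excision that supports mismatch correction. If E109K were inactive, it should resemble D173A in both. Could an insect-cell nuclease be supplying the activity? D173A comes through the same expression and purification and sits near background, so that is very unlikely.

Then I wonder about wild-type enzyme getting into the E109K stock, since Coomassie staining cannot distinguish them. But provided the assays respond to enzyme concentration, a dead variant would need to be about nine-tenths wild type to give this result. Trace carryover cannot do that. The repair assay might saturate, but initial hydrolysis rates would still expose the shortfall. I would need essentially a complete swap after sequencing, and nothing here suggests one. Sequencing the virus stock would settle it if challenged.

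I would conclude that E109K does not inactivate human EXO1: it retains essentially wild-type exonuclease activity and supports mismatch repair in vitro. The 10% gap is within ordinary variation between preparations. Stability, localisation and other functions in cells remain untested, but phenotypes of this variant cannot be attributed to an intrinsically dead nuclease.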